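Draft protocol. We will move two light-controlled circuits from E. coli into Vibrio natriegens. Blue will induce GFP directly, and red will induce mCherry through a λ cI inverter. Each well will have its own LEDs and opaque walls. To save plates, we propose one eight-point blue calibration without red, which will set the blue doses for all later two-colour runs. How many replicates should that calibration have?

Comments. Light leaking between wells would ordinarily be my first query, but the opaque walls answer it. My concern is that one circuit is calibrated in a single state of its neighbour, and then used in others. When the neighbour contains an internal repressor, its off state is not a neutral baseline, because that is when the repressor is most abundant and most able to disturb other genes.

Your curve would be made entirely at high cI. If cI depresses GFP, the doses chosen from it will overshoot once red is on, and more replicates will only make the wrong curve more precise.

In E. coli, a cI inverter can lower a partner that has no designed cI target while its own output is off, contrary to the expectation from reporter burden. The cause is unknown, so in your host this is a suspicion to check before fixing the replicate number.

1. List the expected cI level at every planned light setting.
2. Run the blue curve at zero, intermediate and saturating red, starting with three biological replicates.
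3. At each inducing blue dose, divide background-corrected GFP per OD at saturating red by that at zero. Values above one suggest suppression.
4. Repeat with the red sensor lacking its inverter. Loss of the red dependence would implicate the inverter, although this control doesn't match burden.
5. Use one calibration only if the curves agree, and otherwise calibrate at each red level.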